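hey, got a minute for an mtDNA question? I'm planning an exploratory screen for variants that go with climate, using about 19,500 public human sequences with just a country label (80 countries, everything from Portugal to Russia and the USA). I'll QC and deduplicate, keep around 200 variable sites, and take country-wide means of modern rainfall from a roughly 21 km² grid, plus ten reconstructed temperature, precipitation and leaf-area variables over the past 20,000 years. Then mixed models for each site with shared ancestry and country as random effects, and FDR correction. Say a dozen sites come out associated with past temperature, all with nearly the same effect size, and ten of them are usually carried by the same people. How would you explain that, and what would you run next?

Human mtDNA is inherited maternally as one block, essentially without recombination, so variants on the same branch travel together. Testing them one at a time repeats almost the same comparison and gives almost the same effect size. An ancestry random effect doesn't separate them, and FDR correction still lists each as a hit.

Could the country-wide averaging be responsible? It is crude for Russia or the USA, and using capitals might shift the association's strength. But those ten sites would shift together under either choice, because they share carriers, so it doesn't change the explanation.

You most likely have one haplogroup signal counted ten times, plus two sites that may or may not be separate. I'd assign haplogroups, place all twelve on the mtDNA tree, collapse the ten into one clade indicator and refit. Then test the other two conditional on that clade, and leave out each region in turn. If any variant also arose on unrelated branches, see whether it tracks temperature there, since that would help distinguish adaptation from one lineage's history.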